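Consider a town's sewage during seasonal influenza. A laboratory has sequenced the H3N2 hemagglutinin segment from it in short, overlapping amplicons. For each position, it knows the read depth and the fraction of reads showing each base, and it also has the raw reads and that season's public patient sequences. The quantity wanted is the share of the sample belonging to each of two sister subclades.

Every read originates in a particular genome. Let haplotype h have proportion p(h), and let a(i,h) equal one if it carries allele i and zero otherwise. With unbiased amplification, the observed frequency is

f(i) = Σₕ a(i,h)p(h) + noise.

Using one barcode per subclade assumes that a(i,h) is constant within each. Suppose instead that a fraction q of subclade A carries a marker of B. That marker's expected frequency becomes P(B) + qP(A), whereas the barcodes predict P(B). The excess can pull the fit toward B. Depth appears nowhere in qP(A), so additional reads cannot shrink it, and bootstrap resamples inherit it.

We must therefore keep haplotypes as the unknowns. With depth d(i), minimize

Σᵢ d(i) |f(i) − Σₕ a(i,h)p(h)|,

with nonnegative proportions summing to one. To make this tractable, follow WEPP: place reads on the segment's full mutation-annotated tree, shortlist well-supported nodes and their neighbors, and alternate fitting, merging rare haplotypes and adding neighbors. Finally, P(A) is the sum of p(h) within A.

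Haplotypes identical at covered sites are interchangeable, so subclades they span must be pooled. Accuracy also depends on the tree representing local influenza, so check it with simulated mixtures of patient sequences.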